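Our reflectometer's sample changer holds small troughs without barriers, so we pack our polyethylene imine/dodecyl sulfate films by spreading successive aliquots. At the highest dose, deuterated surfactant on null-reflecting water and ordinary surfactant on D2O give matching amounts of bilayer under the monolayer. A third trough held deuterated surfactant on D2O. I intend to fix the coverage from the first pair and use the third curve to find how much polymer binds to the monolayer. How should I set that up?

Each contrast is a separate film whose submerged structures may depend on its isotopes. In compressed films, a third or more of the area can carry bilayer in two contrasts with none detectable in your third. Fixing coverage could therefore corrupt the bound-polymer amount you want. The effect's size is unknown for your dosing procedure, so test it.

First simulate each trough from zero coverage to past your estimate. For the third, start without the bilayer or the polymer under it. Deuterated bilayer almost matches D2O, so that polymer matters most.

Then use common chain, headgroup and bound-polymer parameters, with equimolar heads and chains, and common extended-layer thicknesses. Give each trough its own bilayer and underlying polymer fractions, permitting zero. Prefer the fully common model unless this one is clearly better, and only then read off the bound polymer.

Verify the first trough's surfactant excess at Q = 0.01–0.03 Å⁻¹, without transferring it to the others. A zero means no extended structures were resolved, and calls for repeat spreading and ellipsometry on each composition.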